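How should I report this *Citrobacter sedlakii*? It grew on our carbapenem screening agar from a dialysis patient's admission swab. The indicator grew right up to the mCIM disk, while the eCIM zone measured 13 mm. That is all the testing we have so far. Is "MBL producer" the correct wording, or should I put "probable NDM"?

Those zones arise when densely packed cells destroy meropenem and EDTA interferes. An MBL does that, but limited evidence suggests this species' serine enzyme, SED-1, can too, with EDTA possibly suppressing the bacteria instead.

Report "carbapenemase and class unconfirmed." Get carbapenem and ceftazidime-avibactam MICs plus PCR; resistance with an MBL gene settles it. Otherwise, rerun the mCIM using imipenem with and without relebactam, including serine and MBL controls. Zone recovery suggests a serine enzyme. Even with susceptible MICs and negative PCR, maintain precautions until that test or sequencing is done, because IMP-27 can hide behind both.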